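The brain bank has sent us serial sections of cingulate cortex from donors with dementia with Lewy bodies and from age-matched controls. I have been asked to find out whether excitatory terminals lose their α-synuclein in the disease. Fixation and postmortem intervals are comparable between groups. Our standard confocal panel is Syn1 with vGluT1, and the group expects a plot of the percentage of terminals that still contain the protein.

A quick Syn1 count could label terminals as empty when they still hold α-synuclein. The protein is aggregating in these brains, and the Syn1 epitope, residues 91–99, borders the fibril core and may be buried. Even moderate dimming can then drop a large share of terminals below my cutoff. Above all, I need a second view of the protein from a distant epitope.

First, I will obtain an antibody to the far C-terminus that recognizes human α-synuclein, and check both antibodies on knockout material if I can get some.

Next, each donor gets two adjacent series, one with vGluT1 and Syn1 and one with vGluT1 and the new antibody. Keeping them apart avoids cross-detection if they share a host. I will confirm pathology with pSer129 on a third series, because it might compete at the C-terminus. Simply omitting pSer129-positive terminals would leave masking unresolved.

I will then segment on vGluT1 alone, record background-subtracted α-synuclein in every terminal, and count terminals per area to detect synapse loss. Each antibody gets a cutoff from its own negative control, unchanged between groups.

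After averaging within donors, I will calculate each antibody's positive fraction and its intensity loss, 100 × (1 − disease mean / control mean). The control fractions should be similar, or I must suspect unequal sensitivity. I will also shift the cutoffs to see how fragile the counts are.

The main plot will show both intensity losses. If both signals decline, I can argue for depletion. Any excess with one antibody goes down as possible masking.

That explanation is unproven, and I cannot assume its size in human tissue, so my paired series will have to show how far the antibodies diverge. C-terminal truncation could weaken the second stain too. I will make no claim about solubility without biochemical fractionation.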